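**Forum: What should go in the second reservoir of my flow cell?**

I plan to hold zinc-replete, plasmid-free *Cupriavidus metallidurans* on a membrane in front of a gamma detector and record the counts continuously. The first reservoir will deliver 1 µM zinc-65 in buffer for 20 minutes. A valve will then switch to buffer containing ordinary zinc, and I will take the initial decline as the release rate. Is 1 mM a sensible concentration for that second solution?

**Best answer:** Fill it with 0.1 mM zinc, which is already a hundredfold excess. The chase also doses the cells with metal, and more can mean slower label loss. In ordinary pulse-chase assays in buffer, this strain's initial net efflux is roughly 40% slower at 1 mM than at 0.1 mM when it is zinc-replete. Since perfusion is a different arrangement, run portions of one loaded batch at both doses and compare the fraction retained over time. If 1 mM consistently leaves more label, keep 0.1 mM and report a net rate at that concentration.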